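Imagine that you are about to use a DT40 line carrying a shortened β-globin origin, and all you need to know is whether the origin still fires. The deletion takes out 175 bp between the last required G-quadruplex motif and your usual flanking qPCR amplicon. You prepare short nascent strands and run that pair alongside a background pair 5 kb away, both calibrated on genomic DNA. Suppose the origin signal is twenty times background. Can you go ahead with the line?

Keep your usual primers and call this origin active. You would need more care if you were ranking it against its parent. In these cells, bringing the amplicon a little under 200 bp nearer the motifs makes the shortened β-globin origin read about twice as strong, so a ranking calls for primers at matched distances from the last required motif.

But look at today's question. You are asking only whether it fires, and a roughly twofold effect of position cannot account for a signal twenty times background. Go ahead and use the line.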